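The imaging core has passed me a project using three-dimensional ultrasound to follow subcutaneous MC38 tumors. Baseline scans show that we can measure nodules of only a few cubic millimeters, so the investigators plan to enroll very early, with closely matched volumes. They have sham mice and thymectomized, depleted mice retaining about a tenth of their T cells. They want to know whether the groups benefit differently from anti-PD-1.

First I must pilot several starting sizes, including 100–200 mm³, with anti-PD-1 and isotype in both kinds of mouse. Ultrasound lets us start early, but that is when even a small T-cell pool can suffice. Precise volume matching cannot expose a shortage that the tumor never tests. I also cannot borrow a size from elsewhere, because reports conflict on whether established MC38 responds to the antibody alone.

Should the pilot distinguish the hosts, we keep monotherapy. Should advanced tumors ignore it even in shams, I will try chemoradiotherapy first, which probably supplies antigen and makes the response depend on T-cell expansion. At 100–150 mm³, every arm gets 12 Gy to the tumor-bearing thigh and cisplatin at 4 mg/kg intraperitoneally. Two, five and eight days later come intraperitoneal doses of anti-PD-1 or isotype at 10 mg/kg.

Support for this is limited, so I need to see shams gain clearly before trusting a failure in depleted mice. Log ultrasound volumes then go into a mixed model testing host × treatment × time. That answer would concern blockade after chemoradiotherapy.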